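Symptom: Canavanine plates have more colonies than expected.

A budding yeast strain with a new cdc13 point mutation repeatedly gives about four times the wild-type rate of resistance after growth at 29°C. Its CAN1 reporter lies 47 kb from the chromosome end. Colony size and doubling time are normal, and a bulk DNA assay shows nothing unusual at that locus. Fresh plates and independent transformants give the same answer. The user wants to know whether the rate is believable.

Measure the same reporter at several distances from that telomere, including one past 90 kb. With native CAN1 deleted, positions near 30, 50, 75 and 105 kb will do. An excess that declines inward and then disappears points to long resection in a subset of cells.

Fourfold near 50 kb is a reasonable result. Rare single-stranded tracts can run beyond 70 kb and mutate heavily without slowing the culture or registering in bulk DNA. The distances are poorly established across alleles, arms and temperatures, so yours may differ.

For each position and genotype, grow at least twelve cultures at 29°C, using 23°C for stocks and selection. Use more where you expect twofold or less. Obtain rates from μ = f/ln(Nμ), where f is the resistant fraction and N is the final population, and compare medians and 95% confidence intervals. Wherever arm loss is survivable, link ADE2 and count only white colonies on low adenine.

To confirm the cause, look for Ddc1 foci and delete REV3, which should abolish the excess. If the innermost reporter is equally elevated, investigate a general mutator instead.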